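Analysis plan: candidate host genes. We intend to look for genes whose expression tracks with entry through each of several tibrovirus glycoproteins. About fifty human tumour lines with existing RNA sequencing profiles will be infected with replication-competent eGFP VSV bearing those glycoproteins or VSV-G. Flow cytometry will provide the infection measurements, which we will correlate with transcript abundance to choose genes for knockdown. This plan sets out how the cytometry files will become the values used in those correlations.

The gene list depends chiefly on which lines we admit and how we score them. Neither decision will rest on VSV-G alone. SNB-75 and RXF-393 resist VSV-G, yet the same core infects both efficiently through Beatrice Hill virus G. Filtering on VSV-G would remove true positives from the correlation. Dividing by it would make those lines appear exceptionally susceptible, and could promote genes that track poor VSV-G infection instead of tibrovirus glycoprotein entry.

1. We will test every envelope on every line at MOI 3 and read at 24 hours. No subset will stand in for the whole. Even the broadly infecting Ekpoma virus 1 and 2 glycoproteins are weak in SNB-75.

2. Each line's uninfected wells will set its gate. The score for each envelope will be 100 × eGFP-positive cells / cells analysed, averaged over replicates, with no division by VSV-G.

3. Any VSV-G-negative line will be retested with all envelopes on the same core, alongside a susceptible reference line and background wells. We will read at 24 and 72 hours, because signal can be delayed.

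4. A line will be retained if any envelope infects it strongly, since that shows it supports the core and reporter. Its low scores with other envelopes will stay in the data, where they provide useful contrast.

5. Lines giving only background or trace signal throughout will be reported as unresolved and omitted from the correlations. Their block could lie at entry or after it, so they cannot serve as confirmed entry negatives.

6. For each glycoprotein, we will calculate Spearman correlations between the 24-hour percentages and each gene's expression, controlling the false discovery rate. VSV-G will be analysed in the same way as a separate outcome.

The host feature that restricts VSV-G in SNB-75 and RXF-393 has not been identified, so no gene will be used to adjust for it. We will take the strongest correlates of each glycoprotein's own percentage forward as knockdown candidates.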